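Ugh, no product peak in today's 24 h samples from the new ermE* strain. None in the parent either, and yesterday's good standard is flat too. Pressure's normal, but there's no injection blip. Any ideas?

It's most likely not injecting. A flat standard and no injection blip point to the instrument, so these runs say nothing about your strain yet.

Watch one injection of the standard from a well-filled vial. First check that the tray position and injection volume are right and that the needle reaches the liquid. Then look for air in the syringe or metering device, top up the wash solvent and purge the injector. If it still won't draw, suspect a blocked needle or leaking syringe. If it draws, check that the valve switches. Weighing a vial of water before and after a 50 µL injection is a quick test, as it should lose about 50 mg.

If injection looks fine, check that the lamp is on and you're recording the right channel and wavelength. A perfectly flat trace without normal noise would put the detector first. Also confirm that eluent is reaching waste, since a leak after the column barely changes pressure. If you're still stuck, replace the column with a union and pump 0.1% acetone in water, watching at 265 nm. A clear rise over water means the detector works and the injector needs service.

Freeze today's samples and rerun them once the standard is back. Keep sampling, too, because 24 h may be early for product.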